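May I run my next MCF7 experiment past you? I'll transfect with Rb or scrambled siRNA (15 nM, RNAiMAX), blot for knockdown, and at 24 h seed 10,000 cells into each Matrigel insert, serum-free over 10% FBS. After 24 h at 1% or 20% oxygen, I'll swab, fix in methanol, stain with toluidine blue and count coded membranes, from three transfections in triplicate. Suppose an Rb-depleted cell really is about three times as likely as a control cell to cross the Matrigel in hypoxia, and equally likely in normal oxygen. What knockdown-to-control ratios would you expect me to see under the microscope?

The count under each membrane reflects how many cells crossed, whether they then divided, and how well you can see them, so I checked your steps against each of those.

Division is the most plausible source of bias. Serum withdrawal and hypoxia both slow cycling partly through Rb, so depleted cells could gain in number. However, you seed equal numbers after transfection and allow only 24 hours, roughly one MCF7 doubling at best, with much of that spent serum-free above the membrane. Doubling your ratio would take about a whole extra division. My rough estimate is an advantage of 10 to 30% at most.

The transfection could pull the other way. Lipid stress and trypsinisation are shared by both arms, but some cells will retain Rb. Your assay covers 24 to 48 hours after transfection, when knockdown is usually becoming substantial. If 80% of cells are effectively depleted, a threefold effect becomes 2.6-fold, and it would take only half being depleted to bring it down to twofold. Your blot should reveal a shortfall that large.

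Toluidine blue also binds the sulfated proteoglycans in Matrigel, which could obscure the few cells that a weakly invasive line sends across. But swabbing removes most of that layer along with the non-invading cells, and stained nuclei are distinguishable from residual haze and pores. Methanol leaves the usual PET membrane intact, and neither it nor the dye should favour cells according to Rb status.

I'd expect knockdown-to-control ratios of about 3 at 1% oxygen, perhaps nearer 2.5 with incomplete depletion, and about 1 at 20% oxygen. Absolute counts will probably be low, but the experiment should show the difference as you have planned it.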